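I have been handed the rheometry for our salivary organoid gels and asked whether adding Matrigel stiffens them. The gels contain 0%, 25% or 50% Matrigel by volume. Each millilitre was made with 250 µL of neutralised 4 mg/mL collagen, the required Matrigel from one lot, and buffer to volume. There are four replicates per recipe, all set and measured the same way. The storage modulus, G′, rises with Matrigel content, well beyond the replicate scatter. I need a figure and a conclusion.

A collagen gel loses stiffness faster than it loses concentration, so halving the collagen cuts G′ roughly four- to eightfold. That matters when dilute collagen and Matrigel are traded against each other by volume. Each then dilutes the other, fibril connections can be lost, and blends with half or more Matrigel can be softer than either pure gel.

Does the collagen fall across these recipes? Each has 250 µL of 4 mg/mL stock per millilitre, which gives 1 mg/mL throughout. The Matrigel replaces only buffer. I therefore have no collagen dilution to allow for, and no reason to distrust a rising curve.

I will do the ordinary analysis. I will plot every replicate's G′ against Matrigel content, add means and confidence intervals, and compare each supplemented gel with collagen alone by one-way ANOVA and Dunnett's test, taking logarithms if the scatter grows with the mean. My conclusion will be that this Matrigel lot stiffens gels containing 1 mg/mL collagen over the range measured.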